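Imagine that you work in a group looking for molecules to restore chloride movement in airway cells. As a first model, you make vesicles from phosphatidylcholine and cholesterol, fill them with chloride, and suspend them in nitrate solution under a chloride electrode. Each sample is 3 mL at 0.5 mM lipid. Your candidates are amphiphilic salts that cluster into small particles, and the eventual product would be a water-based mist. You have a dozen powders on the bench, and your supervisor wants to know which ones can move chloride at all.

Most of you would dissolve them in water, since the product will be aqueous. But a self-associating salt can give a flat electrode trace from plain water and measurable efflux from DMSO. You might reject the molecule when only its delivery had failed.

So here is the step to remember. Start with 5 mM stocks in neat DMSO, and put them directly into the stirring suspension, with no aqueous dilution on the way. If someone brings you a negative obtained from water, repeat it from DMSO.

How much do you add? Multiply the dose fraction by the lipid concentration and the sample volume, then divide by the stock concentration. For an opening dose of 10 mol%, our sample takes 30 µL, roughly 1% solvent.

Next, go higher, because such compounds may need upwards of 15 mol% to release half the chloride. Use bigger aliquots of the same stock, as changing its concentration can change aggregation. Match each aliquot with a DMSO blank, and stay below the volume that makes the vesicles leak. Read efflux at a fixed time, say 270 seconds, and obtain the dose for 50% efflux from a Hill fit.

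Will DMSO always win? No. In a pH-gradient assay, certain of these salts perform similarly from 95:5 water/ethanol, and we do not know why that case differs. The advice rests on a single chemical family, and laboratories do not all agree. Check it by running representative candidates from DMSO, water and 95:5 water/ethanol, at equal doses in the same assay and vesicle preparation. Subtract the blanks, and any remaining difference points to delivery. Always quote stock solvent and concentration with a potency.

Treat mixtures as new samples, since racemates can form large aggregates even in DMSO. You can detect these as lost signal in quantitative proton NMR, run at stock concentration with an internal standard. Finally, because you want a mist, test the aqueous formulation as well.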